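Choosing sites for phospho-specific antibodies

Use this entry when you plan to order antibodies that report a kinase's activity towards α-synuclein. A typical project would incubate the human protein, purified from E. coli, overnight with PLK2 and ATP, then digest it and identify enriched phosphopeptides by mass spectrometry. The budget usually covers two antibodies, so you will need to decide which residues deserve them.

Bacterially made α-synuclein can yield phosphosites without added kinase. About half the sites found with PKR also appear with ATP alone, though laboratories differ, so check your batch.

1. Run at least three ATP-only reactions and three with PLK2, because detection is intermittent.
2. Digest, enrich and measure them identically, so that they are comparable.
3. If controls show sites, first try requiring a rise in normalised peak area beyond replicate scatter, since shared sites may still be targets.
4. Order antibodies against reproducible sites that clear the controls, and defer the rest.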